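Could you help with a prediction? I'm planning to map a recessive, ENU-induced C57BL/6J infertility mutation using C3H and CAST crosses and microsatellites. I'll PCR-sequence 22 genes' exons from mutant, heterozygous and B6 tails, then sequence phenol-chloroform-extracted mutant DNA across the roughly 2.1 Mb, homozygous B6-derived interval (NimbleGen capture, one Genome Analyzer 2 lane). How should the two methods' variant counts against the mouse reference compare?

Let's follow the chromosome first. It began as C57BL/6J, the reference strain. C3H or CAST sequence would bring many polymorphisms, but our interval is homozygous B6, so those should appear only beyond its boundaries. That leaves ENU changes and rare colony differences or reference errors. At roughly one ENU mutation per megabase, we expect the causal change plus about two passengers.

Next we ask what gets left behind. The exons of 22 genes cover perhaps 40–60 kb, so PCR will miss nearly all passengers and any deep intronic or distant regulatory cause. Capture covers much more, although it loses repeats and some GC-rich exons. One lane should give ample average depth, but we should inspect gaps.

Could we gain false variants? Extraction damage and sequencing errors mostly affect scattered reads, whereas our homozygous mutations should appear in nearly every read, so filtering should remove most artefacts.

We therefore predict zero or one variant from exon sequencing and a handful, roughly one to five, from capture, mostly noncoding and including any exon hit that is adequately covered. A real candidate should be homozygous in mutants, heterozygous in carriers and absent from our B6 control.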